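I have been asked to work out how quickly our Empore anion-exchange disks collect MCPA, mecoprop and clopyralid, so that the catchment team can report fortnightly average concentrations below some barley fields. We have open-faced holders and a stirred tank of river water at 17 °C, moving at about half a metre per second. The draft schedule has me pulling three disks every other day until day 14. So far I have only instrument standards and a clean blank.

The usual approach would be to leave the disks bare for faster uptake, but in this current they can start losing structural integrity after about seven days. My whole second week could be difficult to handle or process, and no extract cleanup would repair that. Bare disks also collect humic stain, give more scatter and approach equilibrium sooner. I will keep them for presence-or-absence screens of one to four days.

For this job I will cover each disk with a 0.2 µm polyethersulfone membrane and calibrate that assembly. The one-week limit rests on narrow evidence and its cause is unknown, so I will also watch a few bare spares.

First I will soak the membranes overnight in methanol and rinse them. The disks get acetone, methanol, water, 1 M sodium hydroxide and water, and must then stay wet.

Next I will check recovery by eluting spiked, dried disks with 10 mL of 9:1 ethyl acetate/acetic acid, evaporating all the acetic acid before methylation. Clopyralid may recover poorly, probably because it binds too strongly.

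I must renew the spiked water before the samplers clear about 10% of it, measuring concentrations before and after. For each compound I will fit accumulated mass to M(t) = M∞(1 − exp(−kt)) and calculate the half-time, ln(2)/k. Regressing mass on time up to that point, then dividing the slope by the mean water concentration, gives the sampling rate Rs. The field average is M/(Rs × t).

I still cannot promise a fortnight, because even covered disks can reach half of equilibrium in six days. I will extend the window only if later points barely change the slope, since otherwise we would underestimate a steady concentration. The team may need several shorter deployments. At every retrieval I will note each disk's condition and compare replicates.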